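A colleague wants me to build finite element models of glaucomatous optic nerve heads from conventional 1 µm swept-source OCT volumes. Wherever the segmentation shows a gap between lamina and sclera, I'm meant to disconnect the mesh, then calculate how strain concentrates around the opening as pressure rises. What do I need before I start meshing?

I need evidence that each opening exists, or I'll calculate strain around an imaginary tear. Polarization-dependent detection can leave a dark band that mimics disinsertion, even across slices and en face.

I'll request polarization-diversity scans with balanced reference powers. With complex channel signals E1 and E2, I'll locate each gap in |E1 + E2|² and check the same spot in the polarization-independent image, |E1|² + |E2|². Gaps that fill in stay connected. Untested ones get reported as suspected, with birefringence artifact not excluded. I'll cut the mesh only where an unshadowed gap persists.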